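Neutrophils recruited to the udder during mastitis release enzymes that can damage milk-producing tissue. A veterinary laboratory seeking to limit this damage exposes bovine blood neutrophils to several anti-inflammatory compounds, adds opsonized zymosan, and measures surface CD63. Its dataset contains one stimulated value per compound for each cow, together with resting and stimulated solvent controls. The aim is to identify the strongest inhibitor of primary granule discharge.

Such signals arise when CD63-bearing membranes fuse with the cell surface. Primary granules contribute, but so do other vesicles. Consequently, one compound may abolish myeloperoxidase (MPO) secretion while merely halving CD63, whereas another suppresses both equally. A ranking of discharge therefore requires a measurement of what leaves the cell.

Prepare wells with and without zymosan for every compound and for solvent. This pairing prevents a fall in resting CD63 from being scored as inhibition. After incubation, chill and centrifuge, assay the fluid with an ELISA suitable for bovine MPO, and stain the intact cells for CD63 and viability. Discard toxic treatments.

For each cow and readout, divide the zymosan-induced increment under the compound by the increment under solvent. Subtract this ratio from one and multiply by 100. Rank by average MPO inhibition from at least three independent experiments. Because zymosan is particulate, also test whether compounds impair its uptake.

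These precautions derive from limited evidence in mouse cells. CD63 alone becomes sufficient once it is shown to follow cargo for the bovine treatments and stimulus concerned.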